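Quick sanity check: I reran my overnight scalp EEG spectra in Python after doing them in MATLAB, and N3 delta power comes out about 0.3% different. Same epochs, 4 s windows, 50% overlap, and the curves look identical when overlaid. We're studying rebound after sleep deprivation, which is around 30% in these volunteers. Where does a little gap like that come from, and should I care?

No, you needn't care. A 0.3% gap is a hundredth of your rebound, and a consistent scaling difference cancels when you express recovery relative to baseline. Use one pipeline for every night and carry on.

The gap almost certainly comes from differing defaults, most likely these:

1. The windows may differ. MATLAB's pwelch uses a symmetric Hamming window, whereas SciPy's welch uses a periodic Hann, so slightly different amounts of power leak across the band edges.

2. The band may be integrated differently. Summing bins and using the trapezoidal rule weight the edges differently, and one script may include the 4 Hz bin while the other stops at 3.75 Hz.

3. Detrending may differ. SciPy removes each segment's mean by default and pwelch does not, which mainly affects the lowest bins.

If you want them to match, pass the same window vector to both for one epoch, use the same overlap and FFT length, and set detrend=False in SciPy. The spectra should agree to rounding error, and any remaining gap in delta power lies in the band integration.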